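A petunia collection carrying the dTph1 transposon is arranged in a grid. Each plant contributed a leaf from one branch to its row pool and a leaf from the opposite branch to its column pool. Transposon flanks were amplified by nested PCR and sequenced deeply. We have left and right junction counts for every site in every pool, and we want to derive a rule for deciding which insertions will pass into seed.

Model a junction's reads as proportional to template amount times e^n, where e is its relative efficiency over n cycles. Since 0.9^40 is about 0.015, a slightly poorer junction can nearly vanish. Requiring both ends or typical abundance therefore discards real insertions.

For the same junction in two pools, however, e^n roughly cancels, leaving a comparison of templates. Germinal insertions occupy both branches, while somatic ones usually occupy one. So sum both ends, normalize for pool depth, and call sites exceeding background in exactly one row and one column, even when one-ended. Confirm inheritance in seedlings.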